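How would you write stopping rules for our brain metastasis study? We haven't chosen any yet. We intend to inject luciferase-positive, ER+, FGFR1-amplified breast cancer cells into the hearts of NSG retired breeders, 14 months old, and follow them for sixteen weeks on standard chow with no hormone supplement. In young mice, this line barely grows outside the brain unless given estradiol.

Stopping rules depend on where you expect disease, and your expectation comes from hosts unlike those you'll use. What cells can't do unaided in one physiological setting, they may manage in another. Rules drawn from young mice would concentrate on neurological signs, and could let your breeders become very ill from tumors elsewhere.

Beyond a year of age, mice can support extracranial as well as brain metastases from such lines without estradiol. The cause is unsettled, and taking out the ovaries doesn't stop it.

Assume that most or all will have systemic disease. With your veterinarian, set limits for weight loss, body condition, labored breathing, impaired movement and body tumor burden, alongside the neurological criteria. Image head and body separately, and pilot the schedule to learn whether systemic endpoints arrive before brain lesions can be counted.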